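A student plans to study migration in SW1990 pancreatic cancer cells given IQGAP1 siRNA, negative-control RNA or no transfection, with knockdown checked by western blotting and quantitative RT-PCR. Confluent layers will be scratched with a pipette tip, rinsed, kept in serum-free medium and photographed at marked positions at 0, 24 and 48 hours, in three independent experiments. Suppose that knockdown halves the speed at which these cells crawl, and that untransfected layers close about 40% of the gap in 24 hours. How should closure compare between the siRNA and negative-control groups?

Let's follow what fills the gap. Cells can crawl into it or be added by division, and IQGAP1 knockdown could plausibly slow both. But these layers are confluent and serum-starved, which restrains division even in a cancer line. If cell numbers differed by a rough 10% after a day, most of the extra cells would sit far behind the edge and simply pack more tightly. That might shift closure by a few percentage points, whereas halving the crawling speed should shift it by about twenty. Division matters more by 48 hours, but is unlikely to dominate.

We should also ask whether cells are lost through transfection stress or starvation. The rinse removes scratched cells that might resettle, the negative control shares the treatment stress, and the untransfected layer reveals any substantial toxicity. Ordinary losses should leave the comparison intact.

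Finally, we could lose the difference if the knockdown faded or the controls ran out of gap. Silencing usually lasts several days, and at 40% per day the controls should still be open at 48 hours.

We therefore expect the siRNA group to close about half as much as the negative control, which should resemble the untransfected cells. That means roughly 20% against 40% at 24 hours, and up to about 40% against 80% at 48 hours if speeds hold, given similar starting widths. The difference can reasonably be read as slower migration, with 24 hours giving the cleaner measure.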